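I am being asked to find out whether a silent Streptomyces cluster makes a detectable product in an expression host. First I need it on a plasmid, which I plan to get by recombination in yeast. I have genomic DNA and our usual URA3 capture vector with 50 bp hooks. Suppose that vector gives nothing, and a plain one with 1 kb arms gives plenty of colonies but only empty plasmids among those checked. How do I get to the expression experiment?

Calling the cluster unclonable would end the project too early, and using an unchecked colony could leave me assaying empty vector. Some Streptomyces clusters fail in just these two ways, yet give mostly correct clones when long arms and counter-selection share a vector.

I cannot fit long arms where the hooks are, since only about 130 bp is tolerated between promoter and gene. So I will build left arm, ADH1 promoter, short PmeI linker, URA3, right arm, with no other URA3 in the backbone. Each arm will be about 1 kb of cluster boundary, in genomic order and orientation, and both will match one restriction fragment.

After cutting at the unique PmeI site, I will transform VL6-48N spheroplasts with vector and digested genomic DNA, then select for the backbone marker on 5-FOA. Reclosed plasmids express URA3 and kill their cells, while captures lose the cassette. Some background gets through, so I will check both ends and the middle by PCR. Only a clone passing all three goes into the expression host.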